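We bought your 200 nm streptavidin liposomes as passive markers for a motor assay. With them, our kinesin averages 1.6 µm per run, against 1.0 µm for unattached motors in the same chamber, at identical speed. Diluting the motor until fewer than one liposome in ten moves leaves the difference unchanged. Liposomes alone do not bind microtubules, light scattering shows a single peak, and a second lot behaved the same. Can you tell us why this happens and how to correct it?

The most likely reason is that the liposome helps a single motor rebind. A 200 nm vesicle diffuses at about 2 µm²/s, over ten times more slowly than free kinesin, so a detached motor stays near the microtubule and can reattach within one camera frame. Two runs then look like one, at the same speed. Rebinding after roughly 40% of detachments would account for your result. Your dilution test argues strongly against several independently attached motors, and the second lot makes a batch fault unlikely.

First, though, exclude an imaging difference, because a liposome is usually brighter and longer lived than a single dye. Track the motor's own fluorophore in both populations, using the liposome signal only to classify them, and repeat at half the laser power. If the gap closes, the free motor's runs were being cut short, and 1.6 µm is nearer the truth. While there, compare motor intensities, since preformed clusters survive dilution. If the liposomes carry brighter motor spots, spin or gel filter the motor before coupling.

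If the gap remains, add 50 to 100 mM KCl to the chamber, matching the osmolarity inside the vesicles if you can. This weakens rebinding and should bring the ratio closer to one, although both run lengths may fall. It also weakens any membrane contact with the microtubule that is too slight to support binding alone. Comparing sizes with the same lipid composition is a useful further check, as rebinding should decline with smaller vesicles.

There is no universal correction factor, because rebinding depends on the motor, buffer and cargo. For intrinsic run length, use the unattached motor's value, corrected for bleaching, or switch to a small dye label. For comparisons between motors or treatments, you can keep the liposomes, include a liposome-bound control in each condition, and report apparent run lengths. If cargo transport is what you want to model, 1.6 µm may be the more relevant number.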